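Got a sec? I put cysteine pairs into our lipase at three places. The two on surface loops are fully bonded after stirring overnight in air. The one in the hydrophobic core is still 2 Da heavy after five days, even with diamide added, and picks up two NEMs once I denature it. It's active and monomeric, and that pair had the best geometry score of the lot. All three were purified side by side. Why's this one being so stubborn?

Most likely the lipase folded before that pair oxidized, burying the thiols where oxidants can't reach and they barely ionize. Geometry scores miss that. I'd try these in order:

1. Loosen the fold. Incubate overnight at 0.1 mg/mL, pH 8.5, with 2 mM oxidized and 1 mM reduced glutathione across 0 to 4 M guanidine. Dialyze, then repeat your denaturing NEM test. Check activity and pairing by nonreducing peptide mapping too.
2. If refolding is poor, oxidize during expression using SHuffle, CyDisCo or periplasmic export. Or treat a folded, chelator-free aliquot overnight with 0.3% hydrogen peroxide and 1 mM CuCl₂ as catalyst. This can close buried pairs in Ig domains but may damage a lipase, so check mass and activity.
3. If it stays open, or closes only at the cost of activity, suspect strain and move the pair.

For a quick diagnosis, try NEM without denaturant. No labeling supports burial, while ready labeling points toward bad geometry.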